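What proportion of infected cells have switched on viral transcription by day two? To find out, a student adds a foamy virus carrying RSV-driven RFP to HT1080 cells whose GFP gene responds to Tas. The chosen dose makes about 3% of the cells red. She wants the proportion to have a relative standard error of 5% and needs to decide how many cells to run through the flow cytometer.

Among N cells, Nf are red. Because RSV drives RFP even from silent or defective genomes, only a fraction p of these turn green, giving k = Nfp. Expect p near 0.1; assuming half would undersupply events fivefold. A Tas-linked marker would simply conceal the inactive majority.

Binomial sampling gives a relative error of sqrt((1 − p)/k). Setting this to 0.05 requires k = 360, so N = 360/(0.03 × 0.1) = 120,000 cells. Evidence for 0.1 is limited, so she should first measure p in a low-multiplicity pilot.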